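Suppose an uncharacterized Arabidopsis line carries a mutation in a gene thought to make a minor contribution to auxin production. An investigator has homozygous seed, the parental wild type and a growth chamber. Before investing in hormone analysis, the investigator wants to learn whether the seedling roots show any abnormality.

Grow the line vertically on sucrose medium with 1% agar, for three days in darkness and then four in continuous light, beside wild type and *wei8-1*. This treatment gives the mildly auxin-deficient *wei8-1* poor gravitropism and degenerating meristems, whereas flat plates in light alone leave its root length almost normal. Comparable mutants may well respond similarly.

Examine root direction and stained tips. A negative counts only when the controls clearly differ, and it cannot exclude a still milder deficit. If the line is abnormal, proceed to auxin measurement or rescue.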